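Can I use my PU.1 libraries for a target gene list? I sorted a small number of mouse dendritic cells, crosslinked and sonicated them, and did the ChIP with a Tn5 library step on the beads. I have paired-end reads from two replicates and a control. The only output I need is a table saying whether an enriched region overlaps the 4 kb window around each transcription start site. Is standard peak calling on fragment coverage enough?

Best answer: Yes, it is. Your preparation causes trouble when people use forward and reverse 5′ ends to pinpoint the bound motif. Tagmenting on beads can mix the strands around a site and skew inserts longer, so those users should ligate adapters to the sonicated ends instead. You are asking only whether enrichment overlaps a 4 kb window, and that does not depend on which side of the protein a read starts. Call regions from fragment coverage against your control, retain those supported by both replicates, and intersect them with your promoter windows.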